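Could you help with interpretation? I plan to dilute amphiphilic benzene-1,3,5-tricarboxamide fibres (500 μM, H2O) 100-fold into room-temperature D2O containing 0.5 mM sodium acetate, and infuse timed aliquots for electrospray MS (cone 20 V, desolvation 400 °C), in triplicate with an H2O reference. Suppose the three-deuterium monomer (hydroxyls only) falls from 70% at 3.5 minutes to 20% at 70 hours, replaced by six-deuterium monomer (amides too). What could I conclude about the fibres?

Following a monomer from stock to detector, the first place it could go astray is the dilution. At 5 μM, some material might dissolve and exchange without reporting on intact fibres. That could contribute to the 30% already exchanged at 3.5 minutes, but wholesale dissolution would leave little protected material, since exposed amides exchange quickly near neutral pH. These strongly hydrophobic cores should remain largely assembled, and matching UV spectra at the start and end would exclude slow disassembly.

Dilution also leaves 1% H2O, so roughly 6% of fully exchanged molecules will carry five deuteriums. Allow for that and for the natural isotope envelope of the sodium adduct, using your H2O reference. Neither could produce a 50-point change.

Next, the fibres break up in the source, where their amides might meet D2O. However, the droplets last roughly milliseconds and cool as they evaporate, despite the 400 °C gas. Your 70% three-deuterium signal shows that most molecules get through without amide exchange, limiting any artefact to about 30% at that point. With identical spraying conditions, it cannot explain a decline that depends on hours spent in the vial.

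You can therefore conclude that the fibres are dynamic, with accessible hydroxyls and amides shielded in a hydrogen-bonded, hydrophobic interior. About 30% of monomers exchange within minutes, another 50% over three days, and 20% remain protected. A single rate cannot fit that, which points to regions of differing order or mobility. Direct conversion from three to six deuteriums fits monomers leaving and rejoining the fibres, although local openings that expose all three amides would look the same.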